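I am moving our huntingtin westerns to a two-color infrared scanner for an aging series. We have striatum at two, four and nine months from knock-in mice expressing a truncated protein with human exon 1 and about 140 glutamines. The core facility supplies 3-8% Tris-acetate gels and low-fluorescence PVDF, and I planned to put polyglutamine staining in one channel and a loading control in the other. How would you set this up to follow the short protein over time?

Change the primary to mEM48 and the membrane to nitrocellulose. At knock-in levels, the polyglutamine antibody 1C2 may fail to reveal exon 1-sized protein, and PVDF may fail to retain it. A sensitive scanner cannot be counted on to rescue either failure. Reports are mixed, so pilot both antibodies on both membranes.

Verify that the allele preserves the epitope just past the proline-rich stretch. Load whole lysates sonicated in RIPA with protease inhibitors, and optimize mEM48 from 1:50 using positive and wild-type samples.

On your gels, look near 100 kDa. The same fragment runs near 50 kDa on Tris-glycine gradients, even from alleles predicting much longer products. Put a repeat-matched exon 1 transgenic lysate on every gel, loaded lightly to avoid saturation, and accept only a matching band absent from wild type.

Transfer and scan right up to the wells, then score soluble and aggregated signal separately. Striatal protein shifts into aggregates with age, so a fading soluble band need not mean reduced expression.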